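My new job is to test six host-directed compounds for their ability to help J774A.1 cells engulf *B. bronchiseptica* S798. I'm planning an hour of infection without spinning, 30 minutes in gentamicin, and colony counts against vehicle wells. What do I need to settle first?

The gentamicin dose matters most. I expect only about 0.01% of the inoculum back, so a few outside survivors could hide a hit. Clearing S798 this quickly seems to take around 1 mg/mL, tenfold the usual dose, though that's only anecdote.

I'll give the full inoculum 30 minutes at 0, 0.1, 0.3 and 1 mg/mL in cell-free medium, wash, and plate the lot. Provided the untreated sample grows, I'll adopt the lowest colony-free dose. Damaged macrophages let gentamicin in, so I'll score only compounds whose wells release about as little lactate dehydrogenase as uninfected ones.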